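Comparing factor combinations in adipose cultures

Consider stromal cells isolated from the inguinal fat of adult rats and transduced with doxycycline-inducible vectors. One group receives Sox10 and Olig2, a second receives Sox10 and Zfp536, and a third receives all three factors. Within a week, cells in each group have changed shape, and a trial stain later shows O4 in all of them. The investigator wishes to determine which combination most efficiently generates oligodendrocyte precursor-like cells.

Rank the combinations by myelin-associated glycoprotein (MAG) together with cell shape, and do so no earlier than three to four weeks, when converted cells first appear. Sox10 alone causes proliferation and O4 expression in flat, vacuolated cells, so O4 overrates incomplete combinations. Branching is also insufficient, because adding Olig2 yields some processes with only sporadic MAG. Although usually associated with the onset of myelination, MAG appears early here and is absent from the starting population. By contrast, O1, CNPase and some MBP and MOG are present from the outset.

1. Add vector-only and Sox10-only wells in the same medium. Discard any ranking marker that either expresses widely.
2. Sustain induction in serum-free medium containing EGF, bFGF and PDGF-AA.
3. At about four and six weeks, fix parallel plates in 4% paraformaldehyde for ten minutes.
4. Label MAG and nuclei, permeabilizing if the antibody needs it. Stain unpermeabilized sibling wells for O4 as supporting evidence.
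5. Define the MAG threshold using vector-only wells. Image entire wells, since early colonies are sparse, and count MAG-positive cells with a small soma and branched processes.
6. Calculate 100 × converted cells / intact nuclei and compare it with Sox10 alone. Report colony numbers and the Sox10-positive fraction too, because selective growth affects the percentage.
7. Check leading combinations for endogenous Olig2 with untranslated-region primers, for connexins 29 and 47, and for ensheathment of multiple axons in neuronal coculture. Test myelin protein zero and periaxin, since Schwann cells also make MAG. Withdraw doxycycline for two weeks to assess stability.

The method derives from one laboratory's qualitative comparisons, and compact myelin has not been consistently shown. The extent of overcounting by O4 is unknown, but the sibling wells allow an estimate for the cultures at hand.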